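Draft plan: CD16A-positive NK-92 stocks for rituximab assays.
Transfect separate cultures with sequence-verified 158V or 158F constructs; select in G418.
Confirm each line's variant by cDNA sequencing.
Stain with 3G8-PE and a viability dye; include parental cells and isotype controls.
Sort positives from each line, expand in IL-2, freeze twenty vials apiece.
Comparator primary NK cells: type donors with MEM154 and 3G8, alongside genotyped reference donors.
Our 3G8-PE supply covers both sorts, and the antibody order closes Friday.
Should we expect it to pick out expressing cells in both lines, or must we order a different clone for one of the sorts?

The two lines differ at a residue that affects IgG binding, so it is reasonable to wonder whether an antibody would see them differently. For one of your clones it does. MEM154 binding depends strongly on position 158, recognizing the valine form well and the phenylalanine form poorly, which is why it is useful for donor typing. Sorting the 158F line with it could make a successful transfection look like a failure.

3G8 does not share that dependence. Although it binds near the Fc-binding site and blocks IgG, it recognizes both variants. Your typing scheme already relies on this, with 3G8 reporting how much CD16 is present and MEM154 reporting whether the valine form is among it. Any modest difference in brightness between the lines could reflect expression level, and would not stop you from gating positives in each.

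It also recognizes CD16B, but that is a concern for samples containing neutrophils, which your cultured lines do not. Endogenous receptor should not confuse the sort either, because NK-92 cells essentially lack surface CD16, and your parental control will show the actual background. They do supply the signaling adaptors that CD16A needs to reach the surface, so both constructs should be displayed. The viability dye deals with nonspecific staining of cells dying after G418 selection, and cDNA sequencing establishes which variant each line carries without relying on antibody behavior.

Could the sorting antibody interfere with rituximab later? That would matter if you assayed cells straight from the sorter, since bound 3G8 can both block and trigger the receptor. Here they will be expanded in IL-2 before freezing, so receptor turnover and cell division will have cleared it long before any assay. As for the primary cells, genotyped reference donors give you an anchor for interpreting the two stains, and nothing in that typing changes which reagent the sorts need.

Expect 3G8-PE to pick out expressing cells in both lines. Use the supply you have, and let Friday's order close without another clone.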